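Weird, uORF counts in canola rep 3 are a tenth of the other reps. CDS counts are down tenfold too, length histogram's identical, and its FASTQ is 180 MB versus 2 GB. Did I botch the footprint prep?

Probably not. Rep 3 looks undersequenced: the file is about a tenth the size, uORF and CDS counts fell in proportion, and the footprint lengths are unchanged.

1. Compare raw read counts with the facility's report, and check the checksum. A missing lane file or incomplete download only needs fetching again.
2. If the report also shows few reads, the library was probably underloaded in the pool. Requantify it by qPCR and sequence more of the same library.
3. Ask whether the undetermined reads contain a large block with an unexpected index. If so, a corrected sample sheet may recover your data without another run.

For reassurance, downsample a good replicate to the same read count and compare rRNA fraction, mapping rate, duplication and periodicity. If those match, the prep is fine. I would only remake it if duplication is much higher at matched depth, or there is too little library left to sequence.

You need roughly ten times the current reads as a top-up, and you can merge the runs as one replicate, deduplicating after merging if you have UMIs. Normalization won't rescue sparse uORF counts, so until then, don't read zeros in rep 3 as absent translation.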